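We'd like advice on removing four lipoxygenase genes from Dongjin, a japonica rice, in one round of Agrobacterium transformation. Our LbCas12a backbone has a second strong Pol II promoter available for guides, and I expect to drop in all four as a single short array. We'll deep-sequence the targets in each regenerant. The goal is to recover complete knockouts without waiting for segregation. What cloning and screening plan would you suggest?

That second promoter is worth using, but it may not be enough. Although Cas12a can process a short array, one with only an outer pair of ribozymes can leave many alleles unedited despite strong expression. Make four tandem units, each consisting of a hammerhead ribozyme, one crRNA and an HDV ribozyme, and place them behind that promoter. With callus grown at 32 °C, this design yields almost complete biallelic editing at four sites.

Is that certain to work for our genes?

No. Results are mixed across labs, the ranking of layouts depends on one guide set, and the benefit isn't established in cooler culture. Check it by transforming your short array alongside the new cassette, keeping the spacers identical. Sequence all targets in 30–60 independent regenerants from each, and count a line as a success only when all four genes are biallelic.

Low success with both calls for single-guide tests and a check of the nuclease and temperature. If your array holds its own, stay with it. If the four-unit cassette plainly outperforms it, move to that.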